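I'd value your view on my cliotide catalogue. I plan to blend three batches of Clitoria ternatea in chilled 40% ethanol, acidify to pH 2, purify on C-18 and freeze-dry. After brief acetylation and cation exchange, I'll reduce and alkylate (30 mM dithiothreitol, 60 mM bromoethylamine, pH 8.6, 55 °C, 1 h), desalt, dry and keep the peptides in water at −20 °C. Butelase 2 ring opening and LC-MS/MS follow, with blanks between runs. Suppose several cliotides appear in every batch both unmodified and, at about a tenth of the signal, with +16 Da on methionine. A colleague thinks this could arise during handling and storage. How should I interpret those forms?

A gain of 16 Da on methionine is almost certainly the sulfoxide, so the question is when it formed. Blending exposes the peptides to air, plant metals and phenolics that can generate peroxide. Then come two drying steps, a warm incubation, storage in water and electrospray. Dithiothreitol won't efficiently reverse oxidation under your conditions. Could all that yield roughly a tenth of the signal? Yes, quite easily for an exposed methionine.

Seeing it in every batch doesn't help, since all three get the same handling, and blanks only reveal carryover or contamination. An earlier-eluting sulfoxide peak would rule out formation in the source, but not at the bench.

To separate the possibilities, you could spike an isotope-labelled, unoxidised cliotide into the blender and compare its final oxidised fraction with that of its native counterpart. Only a clear excess in the native peptide would support oxidation in the plant.

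For now, I'd list these under their parent cliotides as methionine sulfoxide forms, probably from preparation, and wouldn't count them as new cliotides or natural modifications.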